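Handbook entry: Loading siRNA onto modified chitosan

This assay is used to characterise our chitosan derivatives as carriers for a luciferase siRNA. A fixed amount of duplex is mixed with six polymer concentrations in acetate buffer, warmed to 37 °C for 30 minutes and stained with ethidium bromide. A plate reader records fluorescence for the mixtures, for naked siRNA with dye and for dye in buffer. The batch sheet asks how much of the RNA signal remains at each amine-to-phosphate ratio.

1. Make a second set of all six polymer concentrations, replacing the siRNA with buffer. This is the essential step, because a carrier can quench ethidium by itself and the effect can vary with dose. Some PNIPAm-PEG-polylysine copolymers lower the signal by roughly 25%. Evidence for that figure is limited, and it cannot tell you what chitosan will do.

2. Give both sets identical dye, buffer, warming and waiting times. A blank represents its sample only if they have been handled alike.

3. Read the complexes (S), their RNA-free partners (P), naked siRNA with dye (D) and dye in buffer (B) together. Using one plate keeps them on the same scale.

4. Work out q = 1 − P/B for each concentration to see how much background is lost. If every value is indistinguishable from zero, you may use B throughout.

5. Otherwise, calculate the remaining signal as 100 × (S − P)/(D − B). Naked siRNA keeps B as its blank because it has no carrier. Subtracting B from the complexes would understate the result by 100 × qB/(D − B) percentage points, so accessible RNA could be recorded as zero. The error is greatest when the RNA signal is weak relative to background.

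6. Plot the corrected values and check that they level off. Raw readings below B hint at quenching, but readings above it do not clear the polymer, and neither do consistent replicates.

7. Run a retardation gel to verify binding. The subtraction is approximate because chitosan may quench differently once bound, and dye within the duplex may be affected too.

8. Record relative dye accessibility on the batch sheet, and use light scattering for compactness, since loose particles can also exclude dye. If the RNA-free set was omitted, enter only a provisional range and rerun the plate.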